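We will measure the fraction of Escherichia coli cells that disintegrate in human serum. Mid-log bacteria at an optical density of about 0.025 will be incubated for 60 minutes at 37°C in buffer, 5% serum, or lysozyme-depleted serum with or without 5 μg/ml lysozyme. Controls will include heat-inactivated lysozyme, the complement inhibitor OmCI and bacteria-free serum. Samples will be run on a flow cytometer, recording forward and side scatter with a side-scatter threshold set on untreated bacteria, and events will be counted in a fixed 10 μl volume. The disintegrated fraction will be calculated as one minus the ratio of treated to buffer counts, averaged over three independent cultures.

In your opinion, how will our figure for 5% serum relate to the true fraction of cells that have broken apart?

The calculation treats every missing event as a disintegrated cell, but an event only requires a particle to scatter enough light to trigger the instrument. What matters is whether serum can remove events without breaking cells apart.

Complement perforates the outer membrane and leads to inner membrane damage, while serum lysozyme gains access to the wall. Rods can then round up, swell and leak their contents, losing refractive contrast while remaining single particles. Intact E. coli already give small scatter signals, so a severalfold drop could put many such cells below a threshold set on untreated bacteria. Wall-weakened cells may also survive the incubation only to burst in the fluidics. These losses could account for a substantial share of the apparent effect.

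The controls do not resolve this. OmCI and heat-inactivated lysozyme prevent the relevant damage, so they would rescue both dim cells and fragmented ones. Preserved counts in lysozyme-depleted serum would show that complement alone does not hide cells, but would say nothing about their visibility once the wall is digested.

Serum also contains antibodies and other proteins that can clump bacteria, turning several cells into one event. At roughly ten million cells per millilitre this is probably secondary, and a count deficit with OmCI would help reveal it. Serum particles could bias the result the other way, but the bacteria-free control allows them to be subtracted.

The figure for 5% serum will most likely overestimate the fraction that has truly broken apart, by an amount these measurements cannot establish. It should be reported as loss of scatter-detectable events. Measuring disintegration requires triggering on a retained envelope label, with a lower scatter threshold, and checking counts by phase-contrast and fluorescence microscopy for spheres, ghosts and clumps. Cytoplasmic GFP alone would be unsuitable because it can escape from a surviving envelope.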